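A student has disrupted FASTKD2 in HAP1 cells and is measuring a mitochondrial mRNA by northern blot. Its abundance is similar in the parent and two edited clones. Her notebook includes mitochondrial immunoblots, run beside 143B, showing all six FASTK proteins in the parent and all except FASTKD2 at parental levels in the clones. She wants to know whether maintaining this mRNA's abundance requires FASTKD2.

A hasty verdict of "dispensable" would be unfounded if there had been no protein to remove. A knockout's effect reflects what the parent had minus what the clone retains. HAP1 stocks can lack FASTKD2, with results varying by laboratory, so targeting it may subtract nothing, while targeting a relative may leave two absent. Editing can also shift other members. It follows that you should measure your own family's proteins before and after, against expressing cells.

Here FASTKD2 was present, and it alone changed. The ordinary reading holds: these cells maintain this mRNA without it.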